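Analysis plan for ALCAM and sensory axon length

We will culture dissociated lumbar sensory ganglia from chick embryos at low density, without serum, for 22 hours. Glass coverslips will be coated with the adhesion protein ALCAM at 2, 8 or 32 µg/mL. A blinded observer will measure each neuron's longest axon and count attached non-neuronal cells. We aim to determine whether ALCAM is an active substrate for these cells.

Flat results will not count as inactivity. In such cultures, ALCAM coating leaves axon length at bare-glass levels and non-neuronal attachment nearly dose-independent, while ALCAM tethered on a nonstick background supports growth and density-dependent attachment.

Given disagreement between laboratories, we will add our own bare-glass and underlayer blanks, a laminin positive control, and doses of 0.02 and 0.2 µg/mL. Wherever blanks match or exceed ALCAM with little dose response, we will verify binding and repeat with ALCAM tethered to gold nanodots amid polyethylene glycol. We will judge activity against linker-only dots, requiring blocked, protein-free glass to remain empty.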